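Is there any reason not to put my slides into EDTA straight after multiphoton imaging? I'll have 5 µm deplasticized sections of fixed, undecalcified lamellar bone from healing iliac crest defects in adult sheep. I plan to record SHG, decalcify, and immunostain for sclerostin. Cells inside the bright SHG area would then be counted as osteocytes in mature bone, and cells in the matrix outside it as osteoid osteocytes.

The EDTA step stands out, because it removes the mineral before you have recorded where it was. SHG cannot stand in for that record. Deep osteoid in your kind of tissue gives signal for around 8 µm beyond the mineral, probably from molecules that have already lined up, and can look brighter than bone despite its sparse fibrils. Cells in that strip would land in your mature group.

On a few slides, add calcium mapping by X-ray fluorescence between SHG and decalcification. Collect iron and zinc as well, since they give you marrow and mineralized bone as alignment landmarks. A spare adjacent section won't do, as its contours and cells differ. Overlay the images and look for SHG outside the calcium boundary. Use these slides to confirm that your stain still works after mapping.

If the strip is there, first try classifying cells by the registered calcium image, setting aside those in the approximately 10 µm zone of rising mineral. Keep the remaining slides out of EDTA until you have seen that overlay.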